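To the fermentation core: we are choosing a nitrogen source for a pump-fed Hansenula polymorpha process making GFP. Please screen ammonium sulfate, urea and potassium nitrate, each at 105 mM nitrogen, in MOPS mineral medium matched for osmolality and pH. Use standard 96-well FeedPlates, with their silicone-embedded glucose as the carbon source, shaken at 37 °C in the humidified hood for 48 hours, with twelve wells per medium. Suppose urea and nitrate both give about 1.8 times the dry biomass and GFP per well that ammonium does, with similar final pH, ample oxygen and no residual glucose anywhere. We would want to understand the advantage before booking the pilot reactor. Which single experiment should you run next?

Begin with the empty glucose readings. With ample oxygen and no sugar left, these cultures appear to be growing as fast as carbon arrives. Their final biomass is then the glucose delivered multiplied by the yield on that glucose. GFP rose by the same factor as biomass, so there is no separate improvement in expression to explain.

Could yield really be 1.8 times higher? Both urea and nitrate are converted to ammonium before assimilation, and nitrate consumes considerable reducing power on the way, so it should yield somewhat less. Urea's carbon leaves as carbon dioxide and offers no extra food. It is odd that two sources with such different costs should win equally.

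Perhaps ammonium harms the cells. Acidification is its usual drawback, but the similar final pH argues against that. This concentration is ordinarily tolerated by yeast, and osmolality was matched. Evaporation would change concentrations without directly changing mass per well, and twelve replicates make chance a poor explanation.

That leaves the amount delivered, which nobody measured. A FeedPlate releases glucose as water enters the silicone and dissolves the embedded crystals, so its feed rate depends on the liquid above it. Matching osmolality and pH controls two influences, but does not guarantee that the matrix behaves identically in chemically different media. If the ammonium medium slows release, we would see just this pattern, with no residual glucose anywhere. The advantage would then vanish in a reactor where a pump sets the feed.

We should therefore run a cell-free glucose release time course in the three exact media, using replicate wells from the same plate lot, shaken at 37 °C for 48 hours. Measure well volumes too, so that we compare milligrams released. I expect substantially less glucose under ammonium, and a ratio near 1.8 would account for the whole advantage. I consider unequal feeding the most likely explanation, though I am unsure of the chemistry behind it, and would hold the pilot booking for this result.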